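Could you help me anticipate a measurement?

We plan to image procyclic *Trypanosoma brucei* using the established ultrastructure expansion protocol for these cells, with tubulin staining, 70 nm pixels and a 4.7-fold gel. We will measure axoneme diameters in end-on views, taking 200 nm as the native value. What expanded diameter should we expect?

You are applying the gel's factor to something inside it, and a borrowed factor misleads when the target responds differently from the reference. That happens in these very cells. Corset microtubules end up about 300 nm apart, an apparent sixfold expansion, probably owing to composition, so their spacing needs a broad search before a narrow window is set.

Your target, however, is the axoneme. Under this protocol it is known to expand about 4.8-fold and stay nearly circular, so the necessary mismatch is absent. Multiply 200 nm by 4.7 as usual, expect a diameter of roughly 0.95 µm, and go ahead with your measurements as planned.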